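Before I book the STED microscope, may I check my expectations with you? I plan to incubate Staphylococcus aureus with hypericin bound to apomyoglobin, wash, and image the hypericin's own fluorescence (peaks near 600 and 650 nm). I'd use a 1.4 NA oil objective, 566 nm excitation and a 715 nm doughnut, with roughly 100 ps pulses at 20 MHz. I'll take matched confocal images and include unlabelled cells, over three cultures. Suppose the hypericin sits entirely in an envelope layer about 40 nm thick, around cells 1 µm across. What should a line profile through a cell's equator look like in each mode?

The first thing I notice is the 715 nm doughnut, because hypericin isn't a standard STED dye, and its excited state could absorb that light as well as being stimulated to emit. To spoil the switch-off, absorption would have to dominate and leave the molecules still able to fluoresce, or bleach them before you had an image. Your wavelength sits on the red emission tail, where stimulated emission is available and ground-state absorption is negligible. A molecule pushed to a higher state generally relaxes within picoseconds, so it gets further chances to be depleted during a 100 ps pulse, well inside its fluorescence lifetime of several nanoseconds. Some absorption might cost you power or photons, but I'd still expect useful depletion.

So both profiles should show two peaks, one at each side of the cell. In confocal they'll be broad, roughly 250 to 300 nm wide, and pulled slightly inside the true 1 µm spacing, with a partly filled centre. In STED they should narrow to roughly 80 to 120 nm, depending on power, and sit closer to 1 µm apart with a deeper dip. The centre won't reach zero, because the doughnut doesn't improve axial resolution and you'll collect some light from the cell's top and bottom. The peak widths will mostly reflect your resolution, so they won't shrink to 40 nm. Unlabelled cells should be nearly dark. I'd book it.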